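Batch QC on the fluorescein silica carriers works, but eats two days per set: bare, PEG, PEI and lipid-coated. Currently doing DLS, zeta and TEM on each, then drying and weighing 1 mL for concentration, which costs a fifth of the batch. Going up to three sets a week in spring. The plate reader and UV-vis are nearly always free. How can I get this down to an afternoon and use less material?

Run DLS, zeta and a plate assay on every batch, and reserve TEM and weighing for new cores. If all four types share a core batch, characterise it once before splitting.

For concentration, dissolve the particles before reading the dye, since intact particles scatter and coatings change fluorescence. PEI in particular can dim fluorescein severalfold or more. Try 10 to 20 µL in 0.1 to 0.2 M NaOH for one to two hours in the dark, until the signal plateaus. If it keeps rising or PEI samples read low, rock overnight in 1 M NaOH. Include about 0.5% SDS throughout to disperse lipid, and check that PEI samples stay clear. Read triplicates by absorbance near 490 nm, or fluorescence at 485/520 nm if weak, against identically digested, weighed parent cores.

This gives core mass, excluding coating. Dye lost during coating makes it read low, so check the washes and validate each formulation once against dry weight corrected by TGA. If one has a consistent offset, use its own weighed stock as the standard. If dye loss varies, use a molybdate silicon assay on the digests, with plasticware and phosphate-free solutions.

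Start the digests first, then run DLS and zeta on one 1 mL dilution at about 0.1 mg/mL in 10 mM NaCl at fixed pH. A set should take three to four hours, with any overnight digests started the day before.

Set limits from past good batches, and use TEM when size drifts or PDI rises. Freeze aliquots of one reference digest to run on every plate.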